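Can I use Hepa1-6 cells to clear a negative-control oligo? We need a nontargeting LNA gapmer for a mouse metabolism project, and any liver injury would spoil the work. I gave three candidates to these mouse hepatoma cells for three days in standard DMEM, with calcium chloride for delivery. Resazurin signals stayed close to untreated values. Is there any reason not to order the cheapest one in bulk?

**Best answer:** Hold the order, because your medium could be hiding an injury. Glucose lets hepatoma cells live largely on glycolysis, so they can withstand the mitochondrial damage that seems to contribute to gapmer toxicity, however well calcium delivers the oligo. Galactose makes them depend on respiration, which can bring out much clearer death and caspase activation.

Retest in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂, beside a matched glucose plate. Titrate to 2–3 µM, including one gapmer known to injure mouse liver and one that mice tolerate. Read viability and caspase 3/7 between days two and five. Subtract background, then divide by oligo-free wells with the same sugar and calcium.

Provided untreated galactose cells stay healthy and the two references separate, set aside any candidate that causes dose-dependent harm in galactose, whatever it does in glucose.

The gapmer evidence is narrow and may not carry over to Hepa1-6, so those references are your test of the line. Monitor the mice anyway, since these cultures can miss immune-mediated injury.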